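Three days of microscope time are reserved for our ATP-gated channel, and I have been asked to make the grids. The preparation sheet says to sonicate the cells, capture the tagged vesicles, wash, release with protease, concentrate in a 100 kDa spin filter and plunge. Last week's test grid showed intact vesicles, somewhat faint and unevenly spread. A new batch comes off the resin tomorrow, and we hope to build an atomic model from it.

The only thing between resin and grid is a spin filter, and that catches my attention. It concentrates every protein complex and fragment above its cutoff together with the vesicles. Such material could explain the faint images without ever appearing as recognizable particles, and a longer collection may not rescue them.

Tomorrow I will stop concentrating at 0.5 ml, spin at 10,000g for 2 minutes, and add a size-exclusion run at 4 °C on Superose 6 Increase 10/300 in elution buffer. I want the excluded peak at roughly 8.5–9 ml, which leaves smaller material trailing in the column. I will take it down to about 30 µl and make grids without delay.

If that peak dwarfs everything else, I must not conclude that the input was clean, because vesicles scatter light and exaggerate their absorbance. The contaminant explanation is still unproven, so the images will decide. I will compare contrast, spread and two-dimensional classes before and after the column, holding vesicle concentration and ice thickness as close as I can.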